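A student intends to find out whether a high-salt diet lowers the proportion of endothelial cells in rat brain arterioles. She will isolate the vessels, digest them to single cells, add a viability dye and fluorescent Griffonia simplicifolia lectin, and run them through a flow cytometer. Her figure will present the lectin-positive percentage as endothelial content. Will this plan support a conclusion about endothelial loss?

**1. Would a smaller lectin-positive fraction demonstrate endothelial loss?**

No. In rat brain arterioles digested with Liberase TM and trypsin and stained in buffer containing EDTA, this lectin marks smooth muscle while the endothelium stays unstained. She could be following the wrong cell type, despite the lectin's endothelial use in mouse brain.

**2. How can she tell what it marks in her samples?**

Labs get differing results, so she should stain one aliquot with both lectin and anti-CD31. She needs single-stain controls, a live single-cell gate, and anti-CD11b in another colour to remove microglia and macrophages. Separate lectin-positive and CD31-positive populations mean that the lectin-positive cells are probably smooth muscle. Substantial overlap means that the lectin does bind her endothelium.

**3. What should her figure report?**

Any lectin-positive cells lacking CD31 and CD11b should be called presumptive smooth muscle until smooth muscle actin staining or qRT-PCR for Acta2 and Myh11 confirms them. For the diet comparison, she should plot CD31-positive, CD11b-negative cells as a percentage of live single cells.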